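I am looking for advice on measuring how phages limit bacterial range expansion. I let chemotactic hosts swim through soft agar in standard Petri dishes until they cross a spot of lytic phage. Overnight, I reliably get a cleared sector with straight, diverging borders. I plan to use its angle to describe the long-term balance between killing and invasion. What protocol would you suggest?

Start with more room, because that angle may describe a passing phase. Lysis spares attractant, which turns the surviving fronts inward until they can merge, carrying only a narrow infection onward.

Inoculate one corner of a 24-cm plate, put phage 2 cm ahead, cover with mineral oil, and record for two days. Follow the leading gap using frame subtraction. Claim a balance only after its width plateaus and infection and front move equally fast. If you simulate this, use multistage latency and distinct nutrient and attractant fields, or you may miss the reunion.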